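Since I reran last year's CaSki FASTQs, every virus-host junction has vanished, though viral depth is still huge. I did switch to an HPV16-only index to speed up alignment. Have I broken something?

Almost certainly it's the index, and your data are fine. With only HPV16 in the reference, the human half of a junction read gets soft-clipped and human mates go unmapped, so the caller has no host coordinates to report. If you aligned end-to-end, as Bowtie2 does by default, most junction reads won't have aligned at all. Depth stays huge because CaSki carries roughly 600 viral copies, mostly in tandem arrays.

Realign to a combined reference with HPV16 as an extra contig, using last year's human build so the coordinates match. BWA-MEM works well for DNA, or STAR with chimeric output enabled for RNA. For quick reassurance, open the new BAM in IGV, show soft-clipped bases and visit one of last year's viral breakpoints. With local alignment, you should see a stack of clipped tails that BLAT places in the human genome.

You can keep most of the speed by using the viral index as a first pass in local mode. Keep both mates whenever either one maps, then realign just those pairs to the combined reference. You'll still want the full alignment for host copy number or expression.

If the junctions don't return, compare your commands with the @PG lines in the old BAM header, and check that nothing is filtering out supplementary alignments or discordant pairs.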